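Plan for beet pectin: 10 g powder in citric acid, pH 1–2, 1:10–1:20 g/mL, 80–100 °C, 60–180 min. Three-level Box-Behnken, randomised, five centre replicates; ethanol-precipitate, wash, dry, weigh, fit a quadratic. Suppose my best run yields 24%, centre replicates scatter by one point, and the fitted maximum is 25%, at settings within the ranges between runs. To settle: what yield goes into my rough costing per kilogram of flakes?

The first thing I'd weigh is how much you are relying on the quadratic. Three levels per factor cannot reveal every shape, and pectin yield can rise and then fall as harsher conditions degrade the polymer, so the fitted peak could be somewhat misplaced. But your maximum lies inside the tested ranges and is only one point above a yield you actually obtained, which is the same as your replicate scatter. The model would need to be wrong by several points to upset a rough costing, and even then you could use the settings of your best run. Picking the best run flatters it a little, probably by a point or so.

The other question is whether the weighed solid includes citric acid. Reaching the low end of your pH range takes a very concentrated solution, and just 0.1 g left in the precipitate adds a point of yield. However, citric acid dissolves well in ethanol, you wash before drying, and 24% is plausible for crude beet pectin. With thorough washing, I'd expect carryover to be too small to change a rough figure, although the acid itself could be a substantial cost.

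Use 24%, or about 240 g of dried crude pectin per kilogram of flakes, with roughly 220 to 260 g as a sensitivity range. That is about 4.2 kg of flakes per kilogram of product, assuming you mill them as in the experiment and they have the same moisture content as the powder you weighed. If your yield is on a dry basis and you buy flakes at, say, 10% moisture, use about 215 g per purchased kilogram. The fitted 25% is credible, but the extra 10 g is within your scatter and won't change the costing.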